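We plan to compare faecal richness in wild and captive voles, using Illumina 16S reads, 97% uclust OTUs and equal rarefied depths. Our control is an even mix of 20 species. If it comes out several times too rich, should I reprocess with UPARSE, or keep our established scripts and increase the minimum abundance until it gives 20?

Unequal depth would be most people's concern, but you're already rarefying. Look instead at whether your control represents your samples: everything in it is plentiful.

A requirement that suits typical positives can silently exclude a whole class of others. Immunologists who require the marker GL7 when collecting mutated B cells miss one population, probably because it has matured and lost the marker. Your overlooked class would be rare gut bacteria, and if captivity removes those, you would underestimate its effect.

So reprocess, and don't raise the cutoff to fix the mock. Uclust can leave hundreds of spurious OTUs where UPARSE usually leaves far fewer. Drop OTUs with one or two reads, begin at 0.005% of total reads, and review nearby cutoffs on the vole samples with their labels hidden. Check any remaining mock extras for chimeric mosaics and for matches to your other libraries, since UPARSE's leftovers often reflect cross-contamination.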